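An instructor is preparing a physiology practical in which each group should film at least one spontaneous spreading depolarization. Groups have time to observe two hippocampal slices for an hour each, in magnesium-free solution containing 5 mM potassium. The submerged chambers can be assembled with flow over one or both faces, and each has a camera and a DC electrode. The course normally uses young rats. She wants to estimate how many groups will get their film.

A film requires that a wave occurs and that it enters the observed region during recording. Call these probabilities p and d. For n independent slices, every attempt fails with probability (1 − pd)ⁿ, so

P(success) = 1 − (1 − pd)ⁿ.

Excitability might suggest that p is high in any young tissue, but species and chamber largely set it. In submerged rat slices it is near zero with either flow arrangement, and the usual activity is seizure-like. In mouse slices it is roughly 0.2 with flow above and 0.8 with flow on both faces.

Watching CA3 throughout the hour brings d close to one, whereas watching only CA1 halves it. With d = 1 and n = 2, few if any groups succeed using rats, about a third succeed using mice with one-sided flow, and about 95% succeed using mice with two-sided flow.

She should therefore choose the last arrangement, counting only travelling optical waves accompanied by large DC shifts. A rehearsal is needed because the inputs rest on sparse evidence and slices from one animal may fail together.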